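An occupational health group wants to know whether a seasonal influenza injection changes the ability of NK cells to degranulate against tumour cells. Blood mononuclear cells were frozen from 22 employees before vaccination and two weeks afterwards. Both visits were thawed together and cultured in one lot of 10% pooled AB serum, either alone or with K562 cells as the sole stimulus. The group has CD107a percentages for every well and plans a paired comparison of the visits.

Start from what can make an NK cell positive in these wells:

Measured CD107a = spontaneous degranulation + degranulation induced by the target.

A culture containing inactivated influenza would have another term. Pooled adult serum carries anti-influenza IgG, which binds that antigen and triggers NK cells through CD16 at both visits. CD107a is then already raised at baseline and barely moves after vaccination. Such experiments need paired donor plasma to assess antibody effects, and IFN-γ in intact and IgG-depleted serum to assess cellular effects.

Here the only stimulus is K562, which NK cells recognize directly. With no influenza antigen for the antibodies to bind, the extra term drops out, and the planned analysis is right.

1. At each visit, calculate R = percentage CD107a-positive with K562 minus percentage positive in medium alone.
2. For each employee, calculate D = R at two weeks minus R at baseline.
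3. Report the mean D with its confidence interval and a paired test.

NK findings after vaccination vary between laboratories, so check any shift against the scatter of your own replicates.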